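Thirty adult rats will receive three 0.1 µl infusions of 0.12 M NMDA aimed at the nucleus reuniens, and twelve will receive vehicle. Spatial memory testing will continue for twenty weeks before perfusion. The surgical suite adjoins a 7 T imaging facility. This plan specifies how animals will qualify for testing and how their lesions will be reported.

Scan every rat one hour after infusion, when T2 brightness is conspicuous and most extensive, yet minimal with vehicle. Exclude NMDA rats with little signal as probable failures. Since laboratories report mixed results, first calibrate that cutoff against pilot histology and compare both stains below.

Never report bright volume as damage, because it averages about fivefold larger. Instead, outline neuronal loss on evenly spaced NeuN sections and multiply summed area by the sampling interval. Cresyl violet traced at low magnification would omit roughly half the lesion, and probably more at twenty weeks.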